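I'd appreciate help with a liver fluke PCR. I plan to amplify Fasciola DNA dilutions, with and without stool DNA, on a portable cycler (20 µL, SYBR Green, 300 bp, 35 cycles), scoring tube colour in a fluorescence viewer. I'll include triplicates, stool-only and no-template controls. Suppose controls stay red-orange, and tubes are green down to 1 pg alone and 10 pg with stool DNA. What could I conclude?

Let's ask what else could set the colour. SYBR Green binds any double-stranded DNA, including stool DNA and primer dimers. But our stool-only and no-template tubes stay red-orange, so neither these nor the plastic and buffer produce enough background to look positive. Green depends on adding Fasciola DNA.

The stool extract can do other things, though. Its DNA competes for dye, residual pigments can absorb light, and carried-over inhibitors can slow the polymerase. Any of these could shift a borderline tube by one dilution, so we can't assign the loss specifically to inhibition.

Could our eyes miss weak product? A gel might reveal a band one dilution further down, but that wouldn't change the limit of a test scored by colour. It would help explain the shift and confirm the 300 bp size.

We can conclude that the assay visually detects 1 pg of purified Fasciola DNA per reaction and 10 pg in this stool background, with no false signal from the controls. That is roughly a tenfold loss, within the resolution of the dilution steps, and 10 pg is the relevant working limit. Translating it into eggs per gram will require egg-spiked stool taken through the whole extraction.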